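When does a vanished signal mean a vanished molecule? Antithrombin binds only some of the 3-O-sulfated motifs in the cell-surface sugar heparan sulfate. Deleting one sulfating enzyme can abolish its binding while most of the modification remains.

Similarly, after treatment with S-nitrosocysteine, the enzyme PTEN takes on an oxidized form that a common antibody barely sees, probably because its binding site is masked. The blot then understates oxidation. Each probe needs a feature that some of its targets lack.

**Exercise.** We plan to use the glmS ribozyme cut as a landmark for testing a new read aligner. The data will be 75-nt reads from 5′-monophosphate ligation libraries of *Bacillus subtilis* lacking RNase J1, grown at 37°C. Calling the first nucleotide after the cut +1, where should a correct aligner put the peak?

**Solution.** This library also admits molecules by one local feature, so those without it go unrecorded. Ligase corresponds to antithrombin or the antibody, and the ribozyme's 5′-hydroxyl product to the overlooked form. Anyone demanding a peak at +1 would reject a sound aligner.

The comparisons predict that gap, but where the signal appears is a particular fact about these cells. An unidentified activity trims two nucleotides from the hydroxyl end and exposes a ligatable monophosphate. Expect almost nothing at +1 and a clear peak at +3. Enter +3 as the expected answer, and apply no offset to the aligner. For a landmark at +1, use an established RNase III cut.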